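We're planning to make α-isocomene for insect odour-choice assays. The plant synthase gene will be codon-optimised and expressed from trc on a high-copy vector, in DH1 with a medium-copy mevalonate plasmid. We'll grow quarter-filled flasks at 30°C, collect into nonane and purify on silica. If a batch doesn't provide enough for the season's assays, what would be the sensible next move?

Before trying richer broth, notice that all your added precursor has to leave through one reaction. When the exit from a pathway is too narrow, feeding the entrance achieves little. The intermediate gathers, and where it inhibits an earlier enzyme it can shut down part of the supply.

Your exit is the synthase, and the intermediate is FPP, an inhibitor of mevalonate kinase. A low yield could thus reflect too little synthase activity, probably with some feedback on top. You might spend weeks on nutrients that the cells can't turn into α-isocomene.

An optimised gene under high-copy trc can still be underexpressed, so the first thing to try is T7. Give the synthase its own ColE1-type plasmid, switch to DH1(DE3) for the polymerase, and hold the upstream genes at a moderate level with lacUV5 on p15A. Compare against trc in that same host over 72 hours.

Budget cautiously, though. This change can triple production with bacterial synthases, but with plant α-isocomene synthase you should expect only about 20% more. The reason for the difference isn't established. Measure soluble enzyme and FPP if possible. If FPP remains high under T7, investigate folding or slow catalysis, and if it is low with no gain in titre, investigate precursor supply or expression burden.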